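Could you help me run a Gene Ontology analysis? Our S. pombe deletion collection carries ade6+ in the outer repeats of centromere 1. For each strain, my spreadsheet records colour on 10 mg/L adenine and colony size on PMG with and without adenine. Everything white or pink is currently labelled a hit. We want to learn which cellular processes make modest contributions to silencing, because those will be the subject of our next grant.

An analysis of the current hits could build your grant around processes unrelated to silencing. Your modest effects would come from the pink class, which tends to be large and poor in known silencing genes. Many deletions may simply alter pigmentation, although that explanation is untested. Colour and growth find strong defects about equally well, but intermediate growth is around four times richer in known genes than intermediate colour. Rebuild the input as follows.

1. Use the adenine-free plates, ideally pinned in quadruplicate and grown for about five days at 32°C. Check that clr4Δ grows strongly and that a mild control such as sir2Δ separates from wild type. Flag strains that are sick even with adenine.
2. Assign 1 for strong growth, 2 for intermediate growth, 3 for slightly more than wild type and 4 for wild-type growth.
3. Label all of classes 1 and 2 as hits. Do not remove red strains or add strains for being pink. This decision matters most.
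4. Calculate the fraction of known silencing genes in every growth and colour class. The supporting evidence is narrow, so this is your local check. Extend the growth list until known genes stop appearing, and make sure it contains mild ones.
5. Verify deletions by PCR in the hits and in any known genes you missed.
6. Look for at least a doubling of native centromeric transcripts by RT-qPCR. Retest negatives with ura4+ at the same site, and set aside those affecting only ade6+.
7. Run the enrichment with all successfully scored strains as the background, correcting for multiple testing.

Because known genes helped you check the cutoff, enrichment for silencing terms is not independent validation. State in the grant that essential genes were not tested and that weak effects, such as those of SHREC mutants, can be missed.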